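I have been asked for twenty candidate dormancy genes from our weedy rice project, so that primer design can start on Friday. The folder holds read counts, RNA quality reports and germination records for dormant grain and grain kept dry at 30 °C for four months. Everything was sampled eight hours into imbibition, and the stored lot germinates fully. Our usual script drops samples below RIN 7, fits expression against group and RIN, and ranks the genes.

Before running anything, I need to plot RIN by group. That much warm storage can leave fully germinable rice about two units lower, even after imbibition, though I must confirm it for this genotype. The filter could delete my afterripened group, and the RIN term could absorb the dormancy contrast.

If dormant samples sit at 8 to 9 and stored ones consistently at 6 to 7, I will treat that as a treatment effect, retain them, and rank without the covariate. My shortlist must say that dormancy release and storage damage remain confounded.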